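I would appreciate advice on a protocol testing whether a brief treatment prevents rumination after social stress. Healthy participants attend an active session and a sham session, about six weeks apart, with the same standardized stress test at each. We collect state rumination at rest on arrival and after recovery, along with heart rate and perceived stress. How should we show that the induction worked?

Add a rumination rating immediately before the stressor, then compare recovery scores with both it and the arrival rating, separately for each session. On repetition, reliable increases over arrival can all but disappear while heart rate and perceived stress still rise. Scores can also drop before stress begins, so finishing lower proves neither failure nor reversal.

If both comparisons show no mean rise and reliable increases near the chance rate of 2.5%, session two says little about prevention. Prespecify a first-session comparison between groups, or switch to one exposure each.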